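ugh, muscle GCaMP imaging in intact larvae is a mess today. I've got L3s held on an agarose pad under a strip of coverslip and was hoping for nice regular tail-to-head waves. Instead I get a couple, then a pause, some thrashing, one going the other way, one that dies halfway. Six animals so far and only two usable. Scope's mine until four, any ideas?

My best bet is that the coverslip is squeezing them. Compressed L3s struggle, reverse and abort waves, though even comfortable ones are irregular when held still. Prop the glass on spacers or clay feet, starting around 0.8 mm, and lower it until the larva is barely flattened and its segments can still slide. If you can, cast a larva-width agarose groove around a capillary, which keeps them straight with little pressure.

Next suspect the blue excitation light, which larvae hate. Watch one mounted animal for a minute under dim red light, then switch on the blue. Trouble beforehand points to the mount, while trouble afterwards means you should cut the power, bin 2 by 2 and keep light off the head. About 10 to 20 frames per second is plenty.

Also use feeding L3s, rinse them at room temperature, and keep the pad moist with the posterior spiracles in air, since flooding them causes stalls. Give each two or three minutes to settle, record for a couple of minutes, and swap it if it won't cooperate.

If things haven't improved in half an hour, let them crawl freely on thin agarose at low magnification and catch straight runs. Bouts of three or more complete forward waves will do for wave timing, so check your four rejects for those too.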